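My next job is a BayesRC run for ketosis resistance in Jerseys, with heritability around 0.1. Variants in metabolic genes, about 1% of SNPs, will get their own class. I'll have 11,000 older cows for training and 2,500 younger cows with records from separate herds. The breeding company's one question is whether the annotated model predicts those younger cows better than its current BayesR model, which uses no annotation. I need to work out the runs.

A small class, a huge remainder and low heritability remind me of how BayesRC behaves on simulated cattle traits. It can scatter thousands of tiny effects across the remainder even when the small class contains all the causal variants. That matters when someone takes the counts as a measure of enrichment or of signal the annotation has missed.

Here, though, the company is asking about prediction, and I have independent animals to test it on. Accuracy in those animals doesn't depend on the effects being counted in the right class. Indeed, a perfect annotation improves prediction in simulated cattle even when the split is badly wrong. Ordinary validation answers this question, and I have no need to simulate traits to calibrate counts.

1. I'll apply the same genotype filters to both groups and adjust the records for the usual fixed effects, including herd, season and parity.

2. I'll fix the metabolic gene list and model settings before looking at the younger cows' records, so the test stays independent.

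3. I'll train BayesRC and BayesR on the same 11,000 cows and the same SNPs, running several chains and checking that their predicted breeding values agree.

4. For each younger cow and each model, I'll multiply her allele counts by the posterior mean SNP effects and sum them.

5. I'll correlate these predictions with the adjusted records and divide by the square root of heritability to estimate accuracy. I'll also regress records on predictions, looking for a slope near one.

6. I'll bootstrap the validation herds, using the same resamples for both models, to put an interval on the difference in accuracy.

If BayesRC is clearly more accurate and its predictions are sensibly scaled, I'll recommend switching. Otherwise I'll advise the company to keep its current model.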